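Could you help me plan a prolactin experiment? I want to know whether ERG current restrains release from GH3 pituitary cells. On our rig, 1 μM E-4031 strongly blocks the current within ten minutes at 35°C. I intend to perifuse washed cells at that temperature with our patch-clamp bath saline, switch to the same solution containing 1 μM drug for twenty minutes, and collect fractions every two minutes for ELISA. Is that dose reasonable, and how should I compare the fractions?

Yes, go ahead with 1 μM. I would question a dose taken from recordings if it were going into culture medium, where a blocker can become much weaker within minutes, serum or no serum. That calls for recording with medium-incubated drug before trusting the dose. Your cells, however, receive a continuous supply of the saline in which you measured block, at the same temperature. You have no need for an extra calibration, and raising the concentration would only invite effects on other channels.

1. Run drug and vehicle chambers side by side, and let release settle before collecting baseline fractions.
2. Divide each fraction's prolactin by the mean baseline for its chamber.
3. Allow for the tubing delay, then average the final ten minutes of treatment, when block has developed.
4. Repeat with independent cultures and report the paired difference from vehicle with its confidence interval. Count cultures as your replicates.

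A rise would support a restraining role for ERG. A precise estimate near zero would argue against a sizable role under these conditions.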